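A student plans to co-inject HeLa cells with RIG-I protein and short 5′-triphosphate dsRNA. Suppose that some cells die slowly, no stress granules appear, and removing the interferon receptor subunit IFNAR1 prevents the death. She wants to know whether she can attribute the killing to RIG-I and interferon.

Question 1: When does death after RNA injection call for testing PKR and TRIF together?

Answer: It does with long dsRNA. Injected poly I:C kills HeLa cells rapidly because PKR both kills and makes TRIF signalling lethal.

Question 2: What distinguishes her case?

Answer: Her RNA is short and induces no stress granules, so there is no sign of the PKR activity that this cooperation needs.

Question 3: What should she conclude?

Answer: Slow, partial, IFNAR1-dependent death fits the usual explanation. She should attribute it to RIG-I and interferon.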